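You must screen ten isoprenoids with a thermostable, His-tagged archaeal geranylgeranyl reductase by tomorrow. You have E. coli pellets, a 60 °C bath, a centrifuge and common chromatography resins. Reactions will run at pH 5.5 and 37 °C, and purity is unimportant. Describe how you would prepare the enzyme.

Model answer: The enzyme will be isolated near neutrality but must work in acid. Withstanding one stress does not establish that a protein withstands another, so a method must be judged in the final buffer.

The bath would give a convincing neutral stock, but this reductase would then largely precipitate at pH 5.5, and accepted isoprenoids could score as negatives. That behaviour rests on limited observation, and its cause is uncertain.

I would therefore choose metal affinity without a heat step, despite not needing purity. I would lyse for an hour at 37 °C in 0.1 M Tris, pH 8.0, with 1 mg/mL lysozyme and 0.1 mM PMSF. After clarifying, I would bind the enzyme to cobalt resin, wash with neutral buffer and elute at pH 7.4. Acid would be added only on assembling the reactions, since eluting at pH 5.5 costs recovery.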